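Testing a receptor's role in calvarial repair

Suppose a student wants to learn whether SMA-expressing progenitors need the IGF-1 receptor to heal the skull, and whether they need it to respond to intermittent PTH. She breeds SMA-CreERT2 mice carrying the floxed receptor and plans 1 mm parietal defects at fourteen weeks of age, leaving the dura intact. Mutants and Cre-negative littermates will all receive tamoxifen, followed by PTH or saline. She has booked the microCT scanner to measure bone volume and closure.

The choice of readout should follow the anatomy of healing. In such a defect, about a tenth of new bone forms on the outer surface, three tenths at the leading edge and six tenths along the dura. SMA-CreERT2 reaches the first two sites but very little of the third.

To see the consequence, multiply each share by its fractional loss and add the products. If deletion halves formation wherever it occurs, the total falls by 0.1 × 0.5 + 0.3 × 0.5 = 0.2. In a scan region containing 70% old bone, that becomes a 6% change, easily lost among differences between mice. Confining the region to the hole is no cure, because it discards growth on the neighboring surfaces.

The student should instead proceed as follows.

1. Injure reporter mice, give them the full deletion course of tamoxifen, and record where labeled cells appear.
2. Commit to new bone area at the labeled sites as the main endpoint, keeping the dural site for comparison.
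3. Collect skulls at about five weeks. Closure is slow enough that it is unlikely to mask a difference.
4. Decalcify without stripping either surface. Cut sagittally through the middle of the hole and stain with hematoxylin and eosin.
5. Set a constant margin of 0.5 mm of adjacent bone, widening it if pilot slides require.
6. Locate the old cortex by its cement line, staining and collagen orientation. Outline new bone above it, past its cut end and below it, then calculate three means per mouse.
7. Compare genotypes at each site, and test the genotype-by-PTH interaction for the drug question. Report totals and scans as supporting outcomes.

A convincing deficit follows the reporter pattern. Normal dural bone leaves the receptor's role there untested. A broad osteoblast driver such as Col1a1(2.3)-CreERT2 can provide a positive control.

The evidence favoring histology is modest, and larger groups or scans divided by site might also succeed. The proportions should be remeasured if age, bone, defect size or dural condition changes.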